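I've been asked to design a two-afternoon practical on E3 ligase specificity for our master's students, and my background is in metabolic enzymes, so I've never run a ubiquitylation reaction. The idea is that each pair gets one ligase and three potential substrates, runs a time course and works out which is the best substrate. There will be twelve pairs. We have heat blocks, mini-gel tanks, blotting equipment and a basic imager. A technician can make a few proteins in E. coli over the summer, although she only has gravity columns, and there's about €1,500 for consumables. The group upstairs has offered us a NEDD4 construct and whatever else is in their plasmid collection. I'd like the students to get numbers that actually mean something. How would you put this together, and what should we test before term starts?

I'd give everyone NEDD4 and three versions of one substrate, and measure loss of the unmodified band on Coomassie gels, which is easier to quantify than a blotted smear. NEDD4 recognises PY motifs, so try WBP2 with all, one or none of its motifs intact. Unrelated substrates feel more like discovery, but make differences harder to explain.

Your technician can make the substrates, NEDD4 and the E2 UbcH5b on gravity affinity columns. Allow roughly €700 for commercial E1 and untagged ubiquitin. Buy untagged even if the group upstairs has a His6-ubiquitin plasmid, since the tag might slow one substrate more than another and skew the ranking.

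Start with 50 nM E1, 0.5 µM E2, 200 nM NEDD4, 3 µM substrate and 100 µM ubiquitin at 30 °C. Use 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2 and 0.5 mM DTT, adding 5 mM ATP to begin.

On the first afternoon, pairs run three 70 µl reactions, stopping 10 µl samples in reducing sample buffer at 0, 2, 5, 10 and 30 minutes. On the second, they run two gels, use a rapid stain and estimate half-lives from the fraction remaining. Code the substrates and pool the class data for error bars.

Before term, test these in order:

1. Check that NEDD4 ubiquitylates itself. If it is sluggish, remove the autoinhibitory C2 domain, keeping the WW and HECT domains.
2. Confirm that substrate loss needs ATP and ligase, and verify the products with one blot.
3. Titrate NEDD4 until the best substrate is half gone in five to ten minutes. Favour early points, as self-ubiquitylation can slow the ligase.
4. Run a substrate dilution series to check imager linearity. If enzyme bands overlap the substrate, blot for its tag instead.
5. Have a novice rehearse the protocol with frozen aliquots from the class batches.

Make twice the protein you need, and keep the rehearsal samples for any pair whose reactions fail.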